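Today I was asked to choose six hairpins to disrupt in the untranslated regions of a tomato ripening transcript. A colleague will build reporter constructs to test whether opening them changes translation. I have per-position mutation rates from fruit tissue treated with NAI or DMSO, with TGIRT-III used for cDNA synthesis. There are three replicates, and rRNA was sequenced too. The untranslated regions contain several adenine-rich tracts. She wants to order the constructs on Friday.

The constructs depend on the predicted hairpins, and those depend on what the folding program makes of low reactivity. That matters here because NAI read through TGIRT-III mutations can give its weakest signal at adenine, however well adenine performs in other SHAPE protocols. If I normalize everything together, the program may pair up open adenine tracts, and we could spend weeks disrupting stems that do not exist.

I will start with positions that have at least 1,000 reads in both treated and control libraries, and compute the increase as the NAI rate minus the DMSO rate. Before any normalization, I will plot cumulative distributions of both rates for each base. Then I will divide the mean increase at A by the mean across C, G and U, and see whether all three replicates agree. The expectation rests on limited evidence, so I cannot borrow a correction factor or assume an order for the other bases.

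A low ratio could still reflect real pairing. To check, I will compare bases at accessible, unpaired sites in the known rRNA structure. If A is low even there, I should suspect the assay, although these rates will not tell me whether modification or detection is responsible.

The next decision is whether adenine carries usable information. If unpaired rRNA adenines score above paired ones, I will try normalizing each base separately. If they are indistinguishable, I will mark adenines as missing data, since rescaling would only enlarge noise. These are untested precautions, so I will keep one only if it brings the predicted rRNA fold closer to the known one.

Then I can fold the tomato transcript and compare 50-nucleotide windows around the candidates. Averaging leaves composition bias intact, so I will repeat that comparison without adenines. Only hairpins supported by the other bases will go on Friday's order, even if that leaves fewer than six.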